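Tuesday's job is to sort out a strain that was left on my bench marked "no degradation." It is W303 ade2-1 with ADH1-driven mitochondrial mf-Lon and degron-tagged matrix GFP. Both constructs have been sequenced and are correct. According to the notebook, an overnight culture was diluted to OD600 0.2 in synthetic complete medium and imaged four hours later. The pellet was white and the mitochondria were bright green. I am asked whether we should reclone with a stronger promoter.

A white pellet from an ade2 strain suggests that the cells still had adenine. That matters because mf-Lon only produces visible loss in this background once adenine is running out and growth is slowing. Even with 19 mg/L adenine, a culture started at OD600 0.2 needs around 5.5 hours before degradation begins. Four hours was too early, and if our mix supplies 50 mg/L, the medium would block it anyway.

So I will hold off on cloning. This afternoon I will make up synthetic glucose medium with exactly 19 mg/L adenine and pick a fresh colony into 5 mL in a 50 mL tube. It can stay at 30°C and 180 rpm for 16–18 hours, then go straight to the microscope undiluted.

Beside it I want a high-adenine tube, a no-protease strain and a no-degron strain, all imaged in one session because untagged GFP gains brightness as adenine falls.

If the strain works, the culture should be reddish and most cells should have lost most of their green signal. Only if red cells stay bright will I investigate protease expression.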